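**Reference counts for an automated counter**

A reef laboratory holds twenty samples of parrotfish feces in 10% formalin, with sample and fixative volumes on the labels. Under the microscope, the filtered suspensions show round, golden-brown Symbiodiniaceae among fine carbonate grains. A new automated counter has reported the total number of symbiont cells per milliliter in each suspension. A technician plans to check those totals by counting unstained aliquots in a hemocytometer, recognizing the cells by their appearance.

Count every recognizable symbiont in the same well-mixed suspension that the instrument measured. Look for round cells about 6–12 µm across, with visible organelles and a prominent pyrenoid or accumulation body, and examine doubtful objects at higher magnification. Average eight chamber counts per suspension, then compare that concentration with the automated result. If densities in the original feces are wanted, apply the same dilution correction to both figures.

Appearance becomes an inadequate guide when the count is meant to show how many cells were alive at preservation, because a dead symbiont may look whole. That question calls for trypan blue, which reportedly still distinguishes previously living from previously dead Symbiodiniaceae after 10% formalin. As the support is slim, it also calls for fixed healthy and heat-killed controls.

Here, however, the quantity being checked is total cell number. A recognizable cell belongs in that total whenever it died, so a viability stain would add nothing to the comparison. The technician should proceed with the unstained counts and label the results as total symbionts per milliliter.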